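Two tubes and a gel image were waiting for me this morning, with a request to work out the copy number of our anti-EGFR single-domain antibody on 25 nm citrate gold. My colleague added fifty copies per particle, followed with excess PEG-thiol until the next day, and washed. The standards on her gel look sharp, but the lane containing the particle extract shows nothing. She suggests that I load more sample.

A lane like this can arise when protein adsorbs to gold and then comes off during the long PEG incubation, leaving with the washes. Excess thiol probably takes its place. Neither a head start nor a partly empty surface ensures survival, and I cannot rely on native cysteines. Loading more would not fix the particles.

For her batch, I can only report an upper limit, using the weakest standard I can see. For mine, the priority is giving the protein a sulfur-ended linker, which should keep around half of it attached.

On Monday, I'll combine the antibody with a twentyfold molar excess of 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate in HEPES-buffered saline at pH 8.6 and leave it overnight at 4 °C.

On Tuesday, it gets two hours with bare gold at 4 °C. I'll titrate from about fifty copies per particle, avoiding inputs that cause clumping. Excess 5 kDa methoxy-PEG-thiol then goes in for another night at 4 °C. Unmodified antibody gets a matching tube. Since findings elsewhere are inconsistent and the mechanism is unproven, I'll assay supernatants from before and after backfilling to locate any loss.

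On Wednesday, I'll wash by centrifugation and find the particle concentration from absorbance at 450 nm, using 1.1 × 10⁹ M⁻¹ cm⁻¹. Twenty-five copies of a 15 kDa protein would give about 0.6 µg per 10¹² particles, which sets my loading. I'll strip with DTT, heat in SDS at 95 °C for 15 minutes, and spin out the gold. The supernatant goes on SDS-PAGE with fluorescent staining, beside plain and PEGylated standards because they migrate differently. Band mass divided by protein molar mass, then by moles of particles loaded, gives the copy number.

Finally, I'll compare binding on EGFR-positive cells with PEG-only particles, since capturing soluble receptor can make a weak binder look good.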